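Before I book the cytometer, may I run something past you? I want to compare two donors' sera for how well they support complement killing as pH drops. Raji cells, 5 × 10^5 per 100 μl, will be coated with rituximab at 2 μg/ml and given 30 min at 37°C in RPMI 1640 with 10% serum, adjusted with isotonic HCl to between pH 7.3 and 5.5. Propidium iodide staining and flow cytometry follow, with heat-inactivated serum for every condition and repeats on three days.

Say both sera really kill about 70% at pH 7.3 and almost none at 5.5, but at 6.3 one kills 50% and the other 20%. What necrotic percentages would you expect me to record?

I'd expect close to the true values: about 70% for both sera at pH 7.3, about 50% and 20% at 6.3, and background at 5.5. Spontaneous death, probably a few percent, will lift the raw figures slightly.

Could acid make the dye misreport? Propidium carries permanent positive charges, so lowering the pH won't help it cross an intact membrane, and its DNA binding and fluorescence change little over this range. Lysed cells are typically tens of times brighter than live ones or more, so a modest intensity shift wouldn't move them across the gate. Half an hour at these pH values shouldn't make many Raji cells leaky either, and your heat-inactivated tubes would show it if it did. Besides, the two sera are being compared at the same pH, so any effect on staining is shared and couldn't create a 30-point gap.

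Calculate specific lysis as 100 × (test − control)/(100 − control), using the matching heat-inactivated tube. That gap should stand out over three days, so go ahead and book.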